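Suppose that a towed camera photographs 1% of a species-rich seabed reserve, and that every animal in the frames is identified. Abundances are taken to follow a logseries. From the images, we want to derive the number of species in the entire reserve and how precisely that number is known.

Use the area-based variance, because Fisher's gives a standard error roughly three to five times too small here.

Photographing area a reveals s species among n animals. Solving s = α ln(1 + n/α) gives α, and ω = aα/n. Reserve area A then holds S = α ln(1 + A/ω) species. Each is detected with probability ln(1 + a/ω)/ln(1 + A/ω), making s binomial. Inverting the information matrix for S and ω gives approximately

Var(S) = U + (U/α − X + x)² × α/(s/α − x),

where U = S − s, x = a/(a + ω) and X = A/(A + ω). Report S ± 1.96√Var(S), which has about 95% coverage under the logseries.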